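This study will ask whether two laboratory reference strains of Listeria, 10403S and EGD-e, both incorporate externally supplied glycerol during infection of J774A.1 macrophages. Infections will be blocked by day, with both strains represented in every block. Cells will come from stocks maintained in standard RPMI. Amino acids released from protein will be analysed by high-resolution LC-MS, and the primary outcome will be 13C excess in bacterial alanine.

Only infections labelled without glucose will enter the primary analysis. In this host, glucose at just 2.5 mM leaves the amino acids of both macrophages and Listeria unlabelled by 13C-glycerol. Adding tracer to standard RPMI could thus make two capable strains look incapable. Neither blocking nor better mass resolution makes up for label that never reached protein.

Macrophages will receive glucose for three days of growth. Directly before inoculation they will be transferred to glucose-free RPMI containing 20 mM [U-13C3]glycerol, a condition that gives clear bacterial labelling. All subsequent washes and media will lack glucose until collection at six hours. Viability will be recorded for each strain in every block, because that duration cannot be assumed harmless.

Host and bacterial protein will be hydrolysed separately. Excess will be calculated as the percentage of alanine carbon that is 13C, minus the corresponding percentage in unlabelled controls. Bacterial values of around 10%, well above those of the host, are the expected scale.

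Since withdrawal might raise dependence on glycerol, each strain's result will be presented as glycerol use within glucose-deprived macrophages.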